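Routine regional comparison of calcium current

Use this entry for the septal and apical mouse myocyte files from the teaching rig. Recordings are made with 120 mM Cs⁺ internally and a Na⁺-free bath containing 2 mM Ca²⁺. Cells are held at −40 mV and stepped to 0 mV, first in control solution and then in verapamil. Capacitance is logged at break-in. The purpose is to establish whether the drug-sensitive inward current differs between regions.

1. Note the holding potential. In Na⁺-free baths, Cs⁺ leaving through available Na⁺ channels can mask tetrodotoxin-sensitive Ca²⁺ current, which calls for internal N-methyl-D-glucamine. Holding at −40 mV inactivates those channels, so that problem does not arise here.
2. Retain the Cs⁺ solution, because it suppresses K⁺ currents that would contaminate this L-type measurement.
3. Subtract the verapamil trace from the control, after checking for rundown, which would mimic block.
4. Divide the peak by capacitance to allow for cell size, and compare the regions as usual.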